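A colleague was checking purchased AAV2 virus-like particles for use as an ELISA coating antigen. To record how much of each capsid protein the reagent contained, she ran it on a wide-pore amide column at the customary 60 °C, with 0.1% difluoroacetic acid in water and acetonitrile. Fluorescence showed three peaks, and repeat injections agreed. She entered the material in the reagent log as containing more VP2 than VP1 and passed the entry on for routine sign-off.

AAV2's VP1 and VP2 elute close together in amide-HILIC, and heating worsens their separation. At 60 °C, VP1 signal counted as VP2 can roughly halve their ratio and reverse their ranking, even with three repeatable peaks. Before sign-off, she should rerun near 25 °C with a shallow gradient and quantify the resolved peaks. Evidence across materials is thin, so she should compare both traces: VP1 rising and VP2 falling on cooling, with a steady sum, indicates overlap. If they remain unresolved without an independent check, she should log them together.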